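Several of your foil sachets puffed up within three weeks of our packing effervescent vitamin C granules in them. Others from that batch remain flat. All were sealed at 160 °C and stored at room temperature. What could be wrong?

The puffing is most likely carbon dioxide, released when moisture starts the acid and bicarbonate reacting. The reaction makes more water, so a little is enough.

Most often the moisture is packed in, through unevenly dried granules or exposure to humid air while they wait for filling. Check whether the puffed sachets came from one drying tray or late in the run. Alternatively, powder or creases in a seal can admit moisture, although larger leaks also let gas out, so flat sachets are not necessarily sound. Granules caught near the 160 °C jaws can also release gas and water.

Take five puffed and five flat sachets and submerge them under a gentle vacuum, watching for bubble streams. Open five more of each and compare their water activity and fizz with retained granules. Damp contents with tight seals point to drying or filling conditions. In that case, dry to constant weight at 40 to 50 °C, cool in a closed container and pack below about 25% relative humidity. For leaking seals, keep the sealing area free of dust and adjust jaw pressure and dwell time.

Please hold the whole batch meanwhile. If you find leaks through the foil or a factory seal, send us the lot number and samples, including unused sachets, so we can investigate.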